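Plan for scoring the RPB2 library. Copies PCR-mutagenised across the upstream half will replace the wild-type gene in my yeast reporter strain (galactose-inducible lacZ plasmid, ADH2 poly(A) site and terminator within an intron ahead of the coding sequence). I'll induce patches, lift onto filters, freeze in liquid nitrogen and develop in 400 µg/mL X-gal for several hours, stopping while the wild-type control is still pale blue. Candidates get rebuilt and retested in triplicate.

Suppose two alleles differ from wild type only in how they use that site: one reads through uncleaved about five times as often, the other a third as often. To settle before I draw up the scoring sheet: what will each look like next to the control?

Cleavage and polyadenylation at the ADH2 site end the transcript inside the intron, before lacZ, so those transcripts make no enzyme. When polymerase reads through and the RNA stays uncleaved, the intron is spliced out, taking the site with it, and the message yields β-galactosidase. Colour therefore rises with readthrough. The wild type is pale blue because only a small share of its transcripts escape.

Since the alleles differ only in use of that site, they should make roughly five times and one third as much enzyme as the control. Could the filter assay hide those differences? X-gal colour does saturate, and with long development both the control and the high-readthrough allele could end up dark. Stopping while the control is still pale leaves plenty of room above it, and its visible colour leaves room to see a decrease. Patch thickness adds some variation, but comparably grown patches on the same filter should show changes this large, and the rebuilt triplicates will sort out borderline calls.

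The scoring sheet needs three classes: bluer than control, like control, and paler or white. The allele with fivefold more readthrough will turn blue sooner and finish clearly darker than wild type. The allele with a third as much will be paler than wild type, very faint blue to nearly white when I stop development.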